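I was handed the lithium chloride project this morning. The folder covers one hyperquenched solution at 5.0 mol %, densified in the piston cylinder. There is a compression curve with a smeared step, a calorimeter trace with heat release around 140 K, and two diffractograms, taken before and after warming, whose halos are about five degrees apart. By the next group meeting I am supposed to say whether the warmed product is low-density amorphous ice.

The concentration catches my eye, because around 5 mol % is roughly where hyperquenched LiCl stops behaving like water. A salt-dominated glass loosens near 140 K and gives up its densification, which could explain this entire folder. Any assignment today would be provisional.

What I need most is to know whether the dense state still has a separate glass transition. I'll prepare this solution, pure water and a concentrated reference, take each to 175 K at 1.9 GPa, release to 0.15 GPa at 140 K, and quench. Then I'll scan at 30 K/min, stop after the exotherm but before crystallization, hold for 30 minutes at 128 K, cool, and scan again.

An onset near 120 K followed by a different one in the rescan would support polyamorphism. The same large step near 140 K twice, matching the reference, would have me write "relaxes continuously toward its ambient-pressure structure" and drop the ice label. I mustn't conclude that from the rescan alone.

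The boundary is thinly supported and other groups' findings vary, so I'll also take patterns every 2 K to see whether the halo jumps or drifts, and require both techniques to agree.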